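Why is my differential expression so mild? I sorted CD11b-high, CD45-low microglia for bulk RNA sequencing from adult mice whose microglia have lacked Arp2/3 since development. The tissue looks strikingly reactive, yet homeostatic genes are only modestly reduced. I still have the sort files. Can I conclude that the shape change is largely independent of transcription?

You cannot conclude that yet, because you may have sequenced the least affected cells. After developmental Arp2/3 loss, microglia can stay CD45-low while separating into CD11b-high and markedly CD11b-low groups. Cells with reduced Itgam, which encodes CD11b, show especially low homeostatic expression and high Apoe and Ms4a7. Your gate would tend to discard them.

Reopen the files at live CD45-positive singlets and exclude CD3, CD19, Ly6C and Ly6G if you stained for them. Display every CD11b intensity, using a fluorescence-minus-one control for background, without requiring P2RY12 or TMEM119. Look along the CD45-low band for a dim population missing from controls, and calculate low/(low + high) for each mouse.

If it is there, your results describe only the CD11b-high subset. Repeat the sort with both populations, or collect all CD45-positive cells for single-cell sequencing, and include Cre-only controls if you used Cre. This pattern has been described in just one model, so also score CD11b in sections among IBA1-positive cells, after validating IBA1 against PU.1.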